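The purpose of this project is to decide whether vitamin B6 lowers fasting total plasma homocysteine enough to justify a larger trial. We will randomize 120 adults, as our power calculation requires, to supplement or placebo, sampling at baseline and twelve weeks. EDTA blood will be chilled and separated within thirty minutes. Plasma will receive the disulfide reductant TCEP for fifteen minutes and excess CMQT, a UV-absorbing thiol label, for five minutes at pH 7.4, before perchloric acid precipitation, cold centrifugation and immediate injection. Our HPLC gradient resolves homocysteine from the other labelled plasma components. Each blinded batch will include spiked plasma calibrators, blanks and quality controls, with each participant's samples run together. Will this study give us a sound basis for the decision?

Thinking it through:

The detector measures UV absorbance from labelled homocysteine, so the peak represents the total only if the bound forms are released and labelled before protein is discarded. Most plasma homocysteine is held in disulfides, largely with albumin. Fifteen minutes with TCEP is a reasonable reduction, and because it precedes precipitation, that fraction will reach the supernatant.

We might wonder whether labelling then falls short, since cysteine is far more abundant and the reductant is still present. However, TCEP contains no thiol and is compatible with CMQT, which reacts with thiols within minutes at this pH. Excess label covers the competing thiols, and the products tolerate acid. Spiked plasma calibrators undergo the same chemistry, correcting for proportional losses, while the gradient separates the other labelled components from our peak.

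Before any of that, the tube has to reflect the participant. Blood cells keep exporting homocysteine after collection, raising plasma levels by roughly a tenth per hour at room temperature, which could rival a treatment effect. Chilling slows that export sharply, and separation within thirty minutes leaves little time for it. Any small remainder should affect both arms alike. Running each person's samples together likewise keeps differences between batches out of their measured change.

That leaves whether a change can be credited to B6. Folate status, diet and regression to the mean can all move homocysteine, but randomization against placebo balances them in expectation, and twelve weeks is long enough for a response. B6 supports disposal through transsulfuration, which matters most after a methionine load, whereas fasting levels depend more on remethylation. The effect may therefore be small. Since fasting homocysteine is exactly what our decision concerns, and the study is powered for it, a small effect would still be a useful answer.

We can be fairly confident that this study will give a sound basis for deciding on a larger trial, and we should go ahead as planned.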